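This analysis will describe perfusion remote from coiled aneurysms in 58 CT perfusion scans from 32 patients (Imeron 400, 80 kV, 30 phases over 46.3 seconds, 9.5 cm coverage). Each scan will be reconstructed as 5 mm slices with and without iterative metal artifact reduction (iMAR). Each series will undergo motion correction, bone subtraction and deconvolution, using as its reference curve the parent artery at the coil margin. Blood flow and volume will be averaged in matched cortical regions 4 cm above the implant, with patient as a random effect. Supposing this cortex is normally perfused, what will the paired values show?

Cortex 4 cm above the coils should lie outside the slices that iMAR materially changes, so its tissue curves should be nearly identical in both reconstructions. The arterial reference, however, comes from the coil margin, where streaking and its correction are strongest. Deconvolution carries any change in that curve into every voxel: a reference 20% too small inflates flow and volume by roughly 25%. Isolating remote effects therefore requires the same artery on an artifact-free slice in both series. As planned, paired flow and volume will probably differ despite normal perfusion, shifting together in a direction set by how iMAR changes each scan's reference curve.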